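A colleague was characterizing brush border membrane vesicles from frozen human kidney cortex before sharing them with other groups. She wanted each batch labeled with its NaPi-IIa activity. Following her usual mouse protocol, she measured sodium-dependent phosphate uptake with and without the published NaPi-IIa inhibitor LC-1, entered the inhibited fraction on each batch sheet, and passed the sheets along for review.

These sheets actually report total SLC34 activity, because LC-1 also blocks NaPi-IIb and NaPi-IIc. Those transporters contribute almost nothing in mice, but they inflate a human NaPi-IIa share by roughly 20–40 percentage points. She should retest each batch with vehicle, the selective inhibitor BAY-767, and LC-1 side by side. Calling the respective sodium-dependent uptakes V, S, and P, she should enter 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c, and 100 × P/V for non-SLC34 transport.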